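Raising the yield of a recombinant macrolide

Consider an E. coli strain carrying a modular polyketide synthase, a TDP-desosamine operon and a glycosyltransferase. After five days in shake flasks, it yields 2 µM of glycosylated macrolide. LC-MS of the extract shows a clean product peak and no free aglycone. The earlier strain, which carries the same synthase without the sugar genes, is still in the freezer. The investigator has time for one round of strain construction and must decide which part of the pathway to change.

Adding a sugar pathway can itself collapse polyketide output, so complete conversion does not show that sugar supply is adequate. Working only on the synthase may miss a tenfold gain.

Grow both strains together in matched triplicate flasks. Calibrate each compound separately and check recovery, because an amino sugar alters ionization and extraction. Using molar concentrations, calculate:

R = (glycoside + remaining aglycone) / (aglycone from the strain without sugar genes).

If the earlier strain made 50 µM, R would be 0.04. Its reciprocal, 25, indicates rough room for improvement and is not a forecast.

When R is far below one, first inactivate rmlC, wecDE and vioAB where present, since they drain TDP-4-keto-6-deoxy-D-glucose. Keep rmlA and rmlB, which make it. Let the assay span 0.5 to 30 times the parent titre. Next try extra sugar gene copies, then synthase refinements, selecting on absolute glycoside titre.

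The evidence is narrow and the mechanism unresolved, so compare every change with its parent. Expect less if R is near one or the competing pathways are absent.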